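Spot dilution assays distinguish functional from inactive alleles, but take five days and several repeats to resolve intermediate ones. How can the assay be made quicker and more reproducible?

Switch to growth rates in a 96-well plate reader, which usually resolve intermediate alleles in 24 to 48 hours.

- Start three or four independent transformants from washed, log-phase precultures at OD600 0.05 in 150 to 200 µL, with shaking.
- Read every 15 minutes, fit the exponential phase and normalise to wild-type and null controls on each plate.
- Randomise positions and fill edge wells with medium to limit evaporation effects.
- Lower expression or tighten selection until a known intermediate grows at half the wild-type rate.

Without a reader, spot threefold dilutions on equally dried plates, scan daily and quantify one unsaturated dilution in ImageJ, often by day two. For very small differences, compete each allele against a fluorescent reference strain.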